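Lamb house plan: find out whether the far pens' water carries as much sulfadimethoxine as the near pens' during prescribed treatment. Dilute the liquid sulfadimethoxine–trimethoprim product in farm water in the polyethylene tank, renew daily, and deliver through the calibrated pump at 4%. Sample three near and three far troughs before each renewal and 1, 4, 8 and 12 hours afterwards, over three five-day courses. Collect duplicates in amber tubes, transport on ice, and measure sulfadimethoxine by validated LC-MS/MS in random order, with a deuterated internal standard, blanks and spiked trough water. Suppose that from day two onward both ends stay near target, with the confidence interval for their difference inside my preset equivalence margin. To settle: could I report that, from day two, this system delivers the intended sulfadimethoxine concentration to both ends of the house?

We can trace a sulfadimethoxine molecule from the bottle to the last trough. It first enters farm water in a tank that, with dosing at 4%, holds about twenty-five times the drinking concentration. Its solubility depends on pH, and dilution weakens whatever keeps the product dissolved, so it could precipitate and settle during its day there. That would starve both ends equally, which a simple comparison would miss. Here, though, we also compare against the target, and substantial settling would show up as low or drifting concentrations.

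Next it travels through the pipes, where it may mix with untreated water or linger on deposits and biofilm. The far pens could lag at the start of a course, but our claim begins on day two. Overnight, the lambs drink less and the molecule waits in the line or trough. The sample before renewal catches the end of that wait, while the later samples cover fresh stock moving through the house.

In the trough it meets light, saliva and feed debris, but we sample where the lambs drink, so those losses are already counted. Could chilling bring it out of solution in the tube? That is less likely at drinking strength, and would tend to lower the result, so it hardly explains readings that stay near target across three courses. Spiked trough water and the deuterated standard address recovery and ion suppression.

Trimethoprim has different solubility behaviour and might fare worse in the same tank. That would matter for a claim about the whole product, just as water intake would matter for the dose each lamb receives. Our question concerns only the sulfadimethoxine concentration in the water, which we measure directly.

I would go ahead as planned. Given those results, I am confident you could report that, from day two, this system delivered the intended sulfadimethoxine concentration to both ends during the courses sampled, with little risk of misleading anyone.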